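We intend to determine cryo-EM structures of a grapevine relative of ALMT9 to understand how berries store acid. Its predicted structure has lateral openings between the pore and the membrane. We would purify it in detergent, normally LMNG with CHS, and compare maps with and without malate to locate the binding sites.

A map shows whatever occupies a site. Malate sites bind carboxylates, and cholesteryl hemisuccinate (CHS) carries one. In detergent-purified Arabidopsis ALMT9, CHS enters the lateral openings and occupies malate sites, and the same lipid-plugged classes appear with or without malate. Adding ligand therefore cannot guarantee a ligand-filled site.

The grape protein may behave likewise, so the starting point is to omit CHS throughout. Extract with 2% dodecyl maltoside and exchange into 0.005% LMNG. Then sort by density in the pore and openings, checking each proposed site in equally processed 0 and 10 mM malate maps.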